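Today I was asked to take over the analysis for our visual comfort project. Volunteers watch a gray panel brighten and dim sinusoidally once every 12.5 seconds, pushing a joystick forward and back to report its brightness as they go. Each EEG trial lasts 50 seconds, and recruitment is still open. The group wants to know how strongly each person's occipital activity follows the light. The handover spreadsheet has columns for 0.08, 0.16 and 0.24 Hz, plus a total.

I cannot trust that total, because tracking something this slow can itself generate harmonics while leaving the fundamental nearly unchanged. First I will strip out any brief evoked responses that recur each cycle. My score will be mean log power at 0.08 Hz minus its average at 0.06 and 0.10 Hz. If nothing reliable remains, that is my answer.

I do not know whether vision behaves this way, so I need identical runs without rating. Harmonics count only if they appear there too, at the size measured there. Meanwhile, my score stays provisional.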